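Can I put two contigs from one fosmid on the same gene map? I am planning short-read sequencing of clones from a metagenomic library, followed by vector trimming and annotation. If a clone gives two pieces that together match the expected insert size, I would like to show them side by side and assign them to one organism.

One fosmid circle can carry two separate inserts between two complete vector copies, even when its contigs total just over 30 kb. This is established for cow rumen DNA in pEPIFOS-5, and other libraries cannot be presumed exempt. Matching the expected size therefore proves neither linkage nor a shared organism.

Get long reads and assemble the entire circle without trimming the vector. Look for reads travelling from one contig through a whole backbone into the other. If vector divides the contigs, map and classify each separately. Combine them only when sequence joins them with no vector between.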